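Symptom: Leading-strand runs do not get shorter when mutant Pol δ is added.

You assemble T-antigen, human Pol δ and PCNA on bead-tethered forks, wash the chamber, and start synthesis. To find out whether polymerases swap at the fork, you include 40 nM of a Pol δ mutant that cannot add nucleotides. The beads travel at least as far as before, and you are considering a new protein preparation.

Likely cause: The protein may be fine. Dead polymerase may bind and stabilize the helicase without evicting the working enzyme, which can lengthen runs. Pol δ–PCNA leaves DNA in seconds on its own, but T-antigen can hold it for minutes.

What to do:

1. Most importantly, repeat with 40 nM active Pol δ and with no free polymerase. Make sure the mutant also lacks exonuclease activity.
2. Compare uninterrupted runs. Equal lengthening with both proteins suggests stabilization that needs no catalysis. Shorter runs with dead than with active enzyme suggest exchange.
3. Give the mutant to T-antigen alone. Longer unwinding, recognizable by its rate of about 1 bp/s, supports stabilization.
4. Follow a bulk reaction with saturating mutant. If products grow normally and then stop near the total length reached by unchallenged single forks, the mutant can compete and probably enters after the resident leaves. Such replacement cannot shorten washed runs, which would have ended anyway.

Treat gains near your resolution cautiously, and try higher concentrations before dismissing displacement.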